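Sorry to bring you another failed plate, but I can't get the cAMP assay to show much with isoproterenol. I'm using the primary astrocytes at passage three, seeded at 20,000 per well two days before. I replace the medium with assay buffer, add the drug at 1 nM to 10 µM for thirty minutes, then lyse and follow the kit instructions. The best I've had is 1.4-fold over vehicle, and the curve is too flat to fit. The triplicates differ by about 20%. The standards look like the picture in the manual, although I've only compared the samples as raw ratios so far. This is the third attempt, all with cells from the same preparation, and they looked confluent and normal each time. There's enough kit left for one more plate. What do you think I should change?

My first change would be to add a phosphodiesterase inhibitor, unless your buffer already contains one. Astrocytes break down cAMP quickly and their beta receptors desensitize, so by thirty minutes much of the peak may be gone. Preincubate with 0.5 mM IBMX for 15 minutes, keep it present, and stimulate for 10 to 15 minutes at 37 °C.

Before using that plate, though, convert your existing readings to cAMP concentrations with each run's standard curve. Competitive assays are nonlinear, so 1.4-fold in raw ratio can hide a severalfold change in cAMP, and you may already have a response. This also shows whether the samples fall on the steep part of the curve. If they sit at the low cAMP end, you need IBMX and possibly more cells or less lysis volume. If they sit at the high end, dilute the lysate or use fewer cells.

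Make the isoproterenol fresh, protect it from light and include about 100 µM ascorbate, because it oxidizes readily in buffer. Match ascorbate and DMSO across wells. Your 20% scatter could come from disturbing the monolayer, so change the buffer gently and avoid edge wells.

On the last plate, run standards and a triplicate isoproterenol curve from 0.1 nM to 10 µM with IBMX. Add vehicle and 10 µM forskolin controls, plus vehicle and 1 µM isoproterenol without IBMX. If the kit uses strips or separate detection wells, try a few controls at two lysate dilutions first and save the rest.

A strong forskolin response with little from isoproterenol points to the drug or the receptors. Check that by including a few wells from another preparation or an earlier passage, and 1 µM isoproterenol with 10 µM propranolol to confirm that any response is beta mediated. If forskolin also fails while the standards work, look at lysis and cell number. I'd only replace the astrocyte preparation once those controls point to it.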